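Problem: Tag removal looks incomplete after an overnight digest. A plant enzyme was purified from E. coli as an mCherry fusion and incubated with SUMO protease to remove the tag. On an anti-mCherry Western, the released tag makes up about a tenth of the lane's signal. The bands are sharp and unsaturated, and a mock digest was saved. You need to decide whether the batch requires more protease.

Possible cause: The digest may have gone much further than it looks. Released mCherry can be detected so weakly relative to the fusion that a tenth of the signal represents half the molecules. Sharp bands and linear exposure do not exclude this.

Action: Check the measurement before adding protease.

1. Load equal amounts of digest and mock. From the fusion bands, U, calculate f = 1 − U(digest)/U(mock). A large loss with little product gained suggests under-detection, although degradation also contributes and small losses are hard to measure.
2. Probe with an antibody against the enzyme. A different cleaved fraction exposes bias.
3. Blot equal amounts of completely cut and uncut fusion with your samples. Divide the cut standard's mCherry signal by the uncut standard's signal to get k. Correct your product signal, P, using f = P/(P + kU).
4. Confirm without transfer by measuring loss of the fusion band on a Coomassie-stained gel.

Limits: This effect is sparsely documented, and poor transfer is only a suspected cause. If your k is close to 1, accept the original reading and optimize the digest.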